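Slight average slowing when a practised sequence of key presses is replaced might suggest that little was learned. But people start adapting within a few repetitions, so the average probably understates the initial disruption.

Similarly, the regulator DLC1 looks inactive in extracts of blood vessel cells, although it blocks the signalling protein Rho at their bottom membrane. Active Rho elsewhere conceals this. Both measurements blend an affected part with less affected ones.

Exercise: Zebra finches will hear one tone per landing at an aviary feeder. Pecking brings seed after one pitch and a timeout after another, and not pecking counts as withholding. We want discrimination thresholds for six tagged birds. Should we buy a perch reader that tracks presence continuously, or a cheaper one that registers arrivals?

Solution: Landings may also be a mixture, whose unresponsive part weakens the overall contrast. Feeding attempts correspond to the first repetitions or the bottom membrane, and passing hops to the remainder. In mice, brief visits that are probably unrelated to drinking inflate false alarms (withholding to the safe tone), depress sensitivity, d′, and exaggerate thresholds. Finches need checking for this.

Buy the continuous reader and plot the durations of safe landings. If brief, peckless ones form a distinct peak, fix a cutoff covering it before scoring. Exclude all shorter landings for both pitches, pecked or not. Give thresholds with and without exclusion, because a quick departure can be true avoidance.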